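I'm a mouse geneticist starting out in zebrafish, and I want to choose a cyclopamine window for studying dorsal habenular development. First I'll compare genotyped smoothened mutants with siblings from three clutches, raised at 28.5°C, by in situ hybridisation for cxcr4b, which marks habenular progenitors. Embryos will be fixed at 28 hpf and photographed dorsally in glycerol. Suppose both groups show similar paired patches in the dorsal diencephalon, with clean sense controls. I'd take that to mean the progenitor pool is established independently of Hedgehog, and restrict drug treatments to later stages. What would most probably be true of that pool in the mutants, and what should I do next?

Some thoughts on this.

What could make the two groups look alike? I start with the embryos. Could mutants be lost or misassigned? Genotyping and three clutches make that unlikely. Could they retain Hedgehog signalling? Zebrafish mothers deposit smoothened in the egg, so some very early signalling is possible. But zygotic mutants have strong defects well before 28 hpf, so I rank that lower.

Next comes fixation. What is present at 28 hpf? Habenular development is only beginning, and its cxcr4b population should be small even in siblings. The neighbouring pineal complex is further along. It is already making neurons in clusters on either side of the midline.

Where does the probe go? It binds any cell expressing cxcr4b, and that includes various newborn neurons. A clean sense control argues against background, but says nothing about cell identity. So could the paired patches be pineal or other nearby neurons? I think they could, and this early stage favours them over habenular cells.

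What does the photograph lose? A dorsal view flattens depth, and there is no second marker to draw a boundary. A small habenular domain could vanish while its neighbours preserve the paired pattern.

Would I expect it to vanish? The habenulae arise close to the zona limitans, a Sonic hedgehog source that patterns this part of the diencephalon. That makes an early requirement plausible. Pineal neurons still form when Hedgehog signalling fails. My expectation is that the mutant habenular pool is much reduced or missing, despite the similar patches. I am only moderately sure of that, but confident that this image cannot establish independence.

So I would not restrict cyclopamine to late stages yet. I would repeat the comparison at about 36 and 48 hpf, using confocal stacks of cxcr4b with dbx1b for habenular progenitors and otx5 for the pineal complex. I would keep treatment windows starting before 24 hpf until that result is in.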